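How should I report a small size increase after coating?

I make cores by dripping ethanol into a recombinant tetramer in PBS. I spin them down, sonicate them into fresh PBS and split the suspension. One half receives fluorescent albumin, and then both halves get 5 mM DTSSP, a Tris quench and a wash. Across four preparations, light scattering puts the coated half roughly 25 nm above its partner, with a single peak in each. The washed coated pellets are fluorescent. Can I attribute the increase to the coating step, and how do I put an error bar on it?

A hasty calculation would get the error bar wrong by counting repeated instrument runs as independent samples. You have four paired observations. Your reading of the increase, though, is reasonable.

The crosslinker would be a competing explanation if the cores had formed in different amounts of it. DTSSP present during ethanol addition can give larger particles as its dose rises, and that growth could be mistaken for a shell. Your cores formed before any was added, and each pair shares both its cores and its fixation conditions. An ordinary paired comparison is therefore appropriate.

1. Check that both halves were measured in the same aqueous buffer, at the same temperature and at similar dilution. Use one size measure throughout, such as the Z-average.
2. Average the repeated runs to get one diameter for each half of each preparation.
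3. Subtract the uncoated diameter from the coated diameter within each preparation. This removes the variation in core size between preparations.
4. Calculate the mean and sample standard deviation, s, of the four differences. The 95% confidence interval is the mean ± 3.18 × s/√4, using the t distribution with three degrees of freedom.
5. Compare the polydispersity of the two halves, and inspect a pair by electron microscopy if you can. A single scattering peak can conceal a few doublets.
6. Check that the last wash has little fluorescence, and take albumin alone through the same fixation and spins. This tells you whether the pellet signal depends on having cores present.

If the interval excludes zero and those checks are clean, report that coating increased the hydrodynamic diameter by your mean difference, with its interval and n = 4. Cite the retained fluorescence as evidence that albumin is associated with the particles. There is no reason to change how you prepare them.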